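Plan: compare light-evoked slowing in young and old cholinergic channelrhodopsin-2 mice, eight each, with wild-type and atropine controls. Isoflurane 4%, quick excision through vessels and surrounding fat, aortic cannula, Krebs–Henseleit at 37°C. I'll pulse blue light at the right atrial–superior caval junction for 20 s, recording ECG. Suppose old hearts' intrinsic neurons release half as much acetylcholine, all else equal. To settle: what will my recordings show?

The first question is whether the nerves survive excision. Many intrinsic ganglia lie in fat on the back of the atria, so close trimming could remove cell bodies. However, channelrhodopsin-2 is also present in the axons, and the light is aimed where these converge on the sinus node. Severed terminals generally remain excitable far longer than the tens of minutes needed here. Losing the response would take damage to the junction itself, which leaving a cuff of vena cava and the posterior atrial wall should prevent.

The second is carryover from preparation. Isoflurane can depress rate and transmission, but it washes out of a small heart perfused at roughly 2 mL/min within minutes. Ten to fifteen minutes of stabilization should cover both this and recovery from brief ischaemia.

The third is saturation or exhaustion. At an illustrative 5 to 10 Hz, the train delivers 100 to 200 pulses, which autonomic terminals can ordinarily sustain with some fade. Acetylcholine is hydrolysed quickly, so its local level follows the release rate instead of accumulating for the whole 20 s. Halving release would be hidden only if half were still enough for a near-maximal effect, which would be evident as arrest or profound slowing in both groups. Moderate stimulation should give graded responses, and a short frequency series would locate that range.

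The recordings should show R–R intervals lengthening within about a second in both opsin-positive groups and recovering over seconds after the light stops, with less slowing in old hearts. The difference need not be exactly twofold, because the response to acetylcholine is curved. As a rough illustration, a 30% fall in rate in young hearts might correspond to 15 to 20% in old ones. Wild-type hearts should show essentially no change, and atropine should abolish the slowing at both ages.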